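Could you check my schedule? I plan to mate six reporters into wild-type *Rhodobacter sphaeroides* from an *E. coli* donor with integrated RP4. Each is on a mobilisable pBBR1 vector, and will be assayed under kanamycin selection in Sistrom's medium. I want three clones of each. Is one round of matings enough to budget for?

Yes, on these details. Borrowing a delivery method for this host does call for thought, because schemes that need short-lived components to cooperate in one cell can fail despite being complete on paper. Triparental mini-Tn7 mating, with transposon and transposase on separate suicide plasmids, can give no *R. sphaeroides* colonies even from RP4 donors. An extra conjugal helper recovers integrants, for unknown reasons, and expressing tnsABCD beforehand from a curable plasmid improves recovery substantially.

That failure, however, concerns cargo that must enter the chromosome or be lost. Your vector replicates in *Rhodobacter*, so a cell needs only to receive one plasmid, and transfer from an RP4 donor is routine.

Set up one ordinary two-strain mating per reporter, select with kanamycin while counterselecting the donor, and purify three colonies each. You need neither a helper nor a transposase-expressing recipient.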